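A film of acetoacetate polymer, crosslinked with plenty of diaminopropane, can contain just the right amount of nitrogen and still soften at a lower temperature than one made with less. Some linkers probably bite back on their own attachment points instead of reaching another chain. Notice what is general here: pressing a reaction harder can divert it, even while a reassuring measurement says that all is well.

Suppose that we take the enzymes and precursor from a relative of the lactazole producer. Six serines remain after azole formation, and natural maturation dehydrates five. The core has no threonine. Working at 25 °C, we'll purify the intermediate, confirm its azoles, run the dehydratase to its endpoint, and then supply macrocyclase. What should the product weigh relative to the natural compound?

Our reassuring measurement is the azole count, which says as little about the next reaction as nitrogen says about bridges. Our surplus is time with the dehydratase. If the sixth serine is simply sluggish, it will react too, so my provisional answer is 18 Da less. Look only at the natural mass and you might think that the enzymes were dead.

I say that because lactazole's azoles don't shield its remaining serines. All five are dehydrated if the macrocyclase is kept waiting. And here is something that the polymer couldn't tell you: add dehydratase and macrocyclase together after the azoles, and the product is 18 Da heavy, probably because closure outruns a slow dehydration. Native lactazole predominates when all enzymes start together. For our relative, then, weigh the linear intermediate, where a loss of 108 Da instead of 90 would confirm overshoot. Try all three schedules, extract the native mass and one water either side, and keep the schedule whose product matches authentic material.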